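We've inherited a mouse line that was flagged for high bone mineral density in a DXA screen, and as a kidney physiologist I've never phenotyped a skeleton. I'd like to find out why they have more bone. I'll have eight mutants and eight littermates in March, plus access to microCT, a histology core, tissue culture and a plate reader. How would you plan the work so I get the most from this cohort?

I'd build the plan around whether they make more bone or resorb less. The step you can't add afterwards is fluorochrome labelling, so inject calcein (20 mg/kg intraperitoneally) seven and two days before culling. Match for age and sex, ideally using one sex at 12 to 16 weeks.

Fast for six hours, bleed at a consistent time, and freeze serum aliquots at minus 80 for P1NP (formation), CTX (resorption) and TRAcP 5b (osteoclast number), plus calcium, phosphate and PTH.

Fix one femur and the lumbar spine in formalin for 24 to 48 hours, transfer to 70% ethanol, and scan trabecular and cortical bone at 10 microns or finer. Then have them embedded in plastic for formation rates, telling the core not to decalcify, which removes the labels. Fix and decalcify a tibia in EDTA for TRAP staining and osteoblast counts. Freeze the other femur in saline-soaked gauze for mechanical testing.

Use the remaining tibia and pelvis for marrow cultures: osteoclasts with M-CSF (25 ng/ml) and RANKL (50 ng/ml), and osteoblasts with ascorbate and beta-glycerophosphate. If bone fills the marrow cavity, grow osteoclasts from spleen in both genotypes. Measure resorbed area per osteoclast on bone slices. Differences that persist in culture suggest an intrinsic defect.

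Raised P1NP and wider label spacing point to formation. Cartilage retained inside trabeculae points to resorption, and osteoclast counts and the bone slices then distinguish missing cells from ineffective ones. Trust poor resorption on slices even if CTX is normal or high, as extra bone may carry many more osteoclasts, each doing little. Dividing CTX by TRAcP 5b isn't a safe correction, since the same defect may impair TRAP secretion.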